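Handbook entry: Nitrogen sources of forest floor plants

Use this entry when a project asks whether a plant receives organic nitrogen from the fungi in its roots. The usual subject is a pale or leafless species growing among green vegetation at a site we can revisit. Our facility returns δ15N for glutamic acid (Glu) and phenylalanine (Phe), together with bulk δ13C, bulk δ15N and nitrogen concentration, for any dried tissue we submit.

Always evaluate Glu and Phe separately. A fungus-fed plant carries Phe roughly 10–20‰ heavier than its fungus, but nearly unchanged Glu. The familiar trophic position, TP = (Glu − Phe + 8.4)/7.6 + 1, consequently comes out near or below 1 and cannot establish inorganic nutrition.

1. Collect the target and several autotrophs in replicate plots of about 2 × 2 m. Baselines vary over short distances, so local references are essential.
2. Match organ and stage as closely as possible, favouring young shoots free of fungus. Lignified stalks may read a few per mil higher.
3. Obtain pure fungal tissue to represent the source. Heavily colonised roots are only a rough substitute. Failing both, use autotroph Glu + 6.5‰ and autotroph Phe − 0.7‰, which supplies no independent evidence.
4. Compute ε = δ15N(target) − mean δ15N(plot autotrophs) for each amino acid. This retains the signal that Glu − Phe erases. Compare each ε with the spread among references.
5. Compute plant minus fungus for each, to show which changed beyond the source.
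6. Report support when both ε values are clearly positive and Phe has risen more than Glu over the fungus. Expect ε of roughly 8–16‰ in full mycoheterotrophs, tending higher with ectomycorrhizal partners, but set no threshold. εPhe need not exceed εGlu. Values near zero offer no support, although inorganic uptake can mask a real contribution.
7. Verify that measured fungi have a TP of about 2–3, and compare your verdict with the bulk isotopes and nitrogen concentration. Disagreement may expose an unsuitable sample.

State the limits in your report. The evidence is thin, especially for fungal offsets, and relies on comparing stalks with leaves. The proposed cause, Phe deamination during phenylpropanoid synthesis, is untested, and only tracers prove transfer. Enrichment reveals neither carbon gain nor degree of dependence. Application to green plants is preliminary, and to parasitic or carnivorous plants unvalidated.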